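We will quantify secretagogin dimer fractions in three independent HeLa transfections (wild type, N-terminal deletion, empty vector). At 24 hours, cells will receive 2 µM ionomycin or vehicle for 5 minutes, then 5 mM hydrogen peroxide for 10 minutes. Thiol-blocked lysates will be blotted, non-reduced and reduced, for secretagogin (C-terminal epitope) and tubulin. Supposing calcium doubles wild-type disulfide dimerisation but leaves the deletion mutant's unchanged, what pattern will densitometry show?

Dimer fraction will be calculated within each non-reduced lane as dimer divided by dimer plus monomer, using unsaturated exposures. This allows for differences in expression, and the C-terminal epitope is retained in both constructs. Ionomycin will be compared with vehicle within each transfection.

Endogenous secretagogin could distort the comparison only if it were abundant relative to the introduced protein. It is mainly a neuroendocrine protein, so HeLa cells should contribute little or nothing beside transient overexpression. The empty-vector lanes will show this directly and are expected to be essentially blank.

Non-reduced wild-type lanes should show monomer near 32 kDa and dimer near 64 kDa, with both mutant bands running lower. Reduction should collapse the dimers into monomer, with total secretagogin relative to tubulin unchanged by ionomycin.

Densitometry should therefore show the wild-type dimer fraction roughly doubling with ionomycin, for example from 15% to 30%, with a matching loss of monomer. The deletion mutant should stay at its own peroxide-only baseline, giving ionomycin-to-vehicle ratios of about 2 and 1, respectively.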